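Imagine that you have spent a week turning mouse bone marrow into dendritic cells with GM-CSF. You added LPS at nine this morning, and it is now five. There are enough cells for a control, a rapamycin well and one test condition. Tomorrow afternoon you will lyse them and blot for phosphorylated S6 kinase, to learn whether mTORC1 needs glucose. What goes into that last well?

Many of you will say galactose, since it barely feeds glycolysis. But on galactose these cells stop making nitric oxide, which frees their mitochondria to make ATP. AMPK senses no shortage, and mTORC1 keeps signalling. You would still lose HIF1α, which makes the starvation look convincing.

So wash the cells and give them 1 mM glucose, dialysed serum and no other sugar. Keep the control at 10 mM. Twenty hours later, check survival and look for phospho-ACC going up as phospho-S6 kinase goes down. To ask about missing glucose, leave the gap unfilled.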